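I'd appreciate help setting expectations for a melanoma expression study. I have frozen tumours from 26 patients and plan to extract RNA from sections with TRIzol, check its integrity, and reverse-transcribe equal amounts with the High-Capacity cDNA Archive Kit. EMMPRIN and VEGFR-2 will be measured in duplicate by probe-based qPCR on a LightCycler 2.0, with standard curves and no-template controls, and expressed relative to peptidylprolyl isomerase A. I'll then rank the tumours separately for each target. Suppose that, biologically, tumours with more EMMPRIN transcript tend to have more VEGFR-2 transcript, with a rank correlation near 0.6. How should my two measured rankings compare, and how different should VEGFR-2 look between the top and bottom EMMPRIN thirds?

Probe-based qPCR with standard curves usually resolves differences well below twofold, while transcript levels among tumours often span severalfold or more. Dividing by PPIA corrects for much of the variation in RNA input and reverse transcription, so measurement error should mostly swap near neighbours in each ranking.

Because both targets share that denominator, variation in PPIA itself could add some correlation. It would have to be comparable to the spread of the targets to matter much, which is unlikely for an abundant, usually steady reference measured from equal amounts of intact RNA.

Your two rankings should therefore agree clearly but imperfectly, with a Spearman coefficient around 0.5 to 0.6. With 26 patients, sampling is the main uncertainty, and a value anywhere from roughly 0.3 to 0.8 would be unsurprising. You have a good chance, roughly 80 to 90%, of detecting the association at the usual significance threshold.

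Each outer third will contain about nine tumours. Counting upwards from the lowest VEGFR-2 value, the top EMMPRIN third should average roughly rank 18 or 19, and the bottom third roughly rank 8 or 9. That is a separation of about 1.3 standard deviations in log expression, with some overlap between groups. The fold difference depends on how widely VEGFR-2 varies: if one standard deviation is twofold, expect roughly 2.5 times as much in the top third.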